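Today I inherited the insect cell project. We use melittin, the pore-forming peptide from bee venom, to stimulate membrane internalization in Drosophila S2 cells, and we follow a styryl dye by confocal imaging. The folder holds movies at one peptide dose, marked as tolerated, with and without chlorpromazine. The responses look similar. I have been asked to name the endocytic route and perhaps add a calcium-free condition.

Before naming anything, I need to know whether cells given both agents stayed intact. The tolerance note covers melittin alone. Chlorpromazine also inserts into membranes, and together they might let dye leak in or provoke repair, disguising a real block. I know of only thin evidence for this interaction, with pneumolysin in glia, so here it is a possibility to test.

First, I will titrate melittin in these S2 cells, going far below the inherited dose. At every level I need vehicle, chlorpromazine, melittin and the pair, side by side.

Second, and most important, I will count propidium iodide-positive cells over total cells in all four groups during the imaging period. Sister dishes will do if the dyes overlap spectrally.

Third, I will pick doses that still stimulate uptake, leave fewer than about 5% of cells permeable, and show no extra injury from the drug. If it sensitizes them, I will back off the melittin and compare at equal cytotoxicity. If stimulation disappears before the extra injury does, I need a different inhibitor.

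Fourth, I will express each trace as F(t)/F(0), then divide it by the equivalent trace without melittin. That pairs melittin with vehicle, and the combination with chlorpromazine alone. I will compare areas under those ratios within each day's experiment.

Fifth, I will confirm that the drug blocks a known clathrin cargo in these cells and try unrelated perturbations, including dynamin inhibition. Each gets the same damage checks. Calcium-free medium especially needs them, because removing calcium can increase lysis.

If the combination proves harmless, I cannot blame injury for the negative result, and several validated failures across doses would support independence. That would describe bulk membrane, leaving melittin's own entry open. Today I can report only that chlorpromazine did not lower uptake at one dose.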